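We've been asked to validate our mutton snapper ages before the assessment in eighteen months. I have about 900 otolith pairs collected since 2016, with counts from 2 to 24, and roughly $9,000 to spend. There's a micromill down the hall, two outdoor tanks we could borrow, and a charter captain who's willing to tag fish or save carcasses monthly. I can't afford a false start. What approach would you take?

I would use bomb radiocarbon on cores from your archive. Your fish hatched on the post-bomb decline, so this can reveal an average ageing bias of a year or two across the full age range, without waiting for anything to grow.

1. In the first two months, confirm what the assessment panel will accept, check that a regional reference series, ideally from known-age otoliths, covers your birth years and nursery habitat, and get a quote with turnaround and minimum mass. Have two readers age the candidates blind.
2. Plan on about 28 analyses, or $7,000 at a provisional $250 each. Choose six known-age samples to anchor the curve, eight fish of young to middle age and fourteen of the oldest, where errors accumulate. Even a tightly fitting nearby coral can sit above or below local fish, and one that is 5‰ high makes correct counts look about two years too old. For anchors, use archived young-of-year or the outer 0.2 mm of adult otoliths beside the sulcus, dated to the midpoint of formation. Your own edges only reach back to about 2016, so borrow some from the 1990s and 2000s if you can.
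3. Practise milling on spares, then take about 3 mg from the core of each intact partner otolith, staying inside the first year's growth. Later material makes a fish date too young. Check that the mill has never been exposed to radiocarbon tracer work.
4. Send six samples by month three, including both anchors and old fish. If they run well and show the expected decline, send the rest by month seven.
5. By month twelve, correct the reference for any offset from your anchors, compare the core values with it at the counted birth years, and test whether shifting the ages improves the fit. That leaves six months for reruns and writing, with $2,000 for reruns, extra anchors and supplies.

Meanwhile, have the captain save 15 to 20 carcasses a month for a year. Edge analysis costs little and shows when the opaque zone forms, and small fish help locate the first annulus, which radiocarbon can't resolve. It is also your fallback, though it won't validate the oldest ages.

I would skip tagging, because you are unlikely to get enough recaptures in time. Oxytetracycline marking in the tanks is worthwhile only if the panel wants direct evidence for young fish, and it needs at least a year of holding.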